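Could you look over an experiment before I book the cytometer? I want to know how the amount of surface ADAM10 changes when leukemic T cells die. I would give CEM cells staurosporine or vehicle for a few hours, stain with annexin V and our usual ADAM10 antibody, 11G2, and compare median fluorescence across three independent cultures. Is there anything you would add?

Your clone is what catches my eye. Staurosporine-induced apoptosis almost eliminates 11G2 staining in CEM cells while ADAM10-dependent CD43 shedding increases, so dim cells may still carry the enzyme. Stain a second unfixed aliquot with a knockout-validated antibody recognizing an extracellular region outside 11G2's target, the disintegrin domain. For each antibody, divide apoptotic by live fluorescence after subtracting each population's background. If 11G2 alone declines, that points to masking, so try continuing with the other antibody. If both decline, confirm by surface biotinylation of sorted, intact cells before claiming protein loss.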